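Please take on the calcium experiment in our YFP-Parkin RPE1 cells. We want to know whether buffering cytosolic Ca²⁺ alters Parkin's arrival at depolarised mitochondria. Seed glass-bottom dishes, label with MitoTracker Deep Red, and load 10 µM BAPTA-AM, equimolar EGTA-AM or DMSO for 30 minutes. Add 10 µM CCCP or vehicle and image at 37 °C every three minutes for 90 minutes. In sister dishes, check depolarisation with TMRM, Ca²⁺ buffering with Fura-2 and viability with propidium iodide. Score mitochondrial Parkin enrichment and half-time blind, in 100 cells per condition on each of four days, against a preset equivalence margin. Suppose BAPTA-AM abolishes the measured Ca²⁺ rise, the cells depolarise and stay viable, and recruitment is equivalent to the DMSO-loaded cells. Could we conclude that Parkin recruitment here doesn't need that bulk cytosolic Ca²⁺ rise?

An unchanged response is informative only if calcium was still buffered while Parkin was moving. During loading, esterases release BAPTA inside the cell, where it can accumulate well above the applied concentration. CCCP then collapses the mitochondrial potential, allowing PINK1 to build up and recruit Parkin over tens of minutes. Meanwhile, the chelator could be exported or become saturated by continuing calcium entry. Either failure would appear as a returning Fura-2 signal in sister dishes followed over the same period, and the supposed result is that the rise is abolished.

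Fura-2 adds some buffering of its own, so those dishes are not perfect copies of the imaging dishes. However, a rise that is visible with DMSO and absent with BAPTA shows that the indicator alone does not explain the suppression. Small residual changes or brief signals beside channel mouths could escape detection, but the conclusion concerns only the bulk rise.

The cells also experience ester hydrolysis products, possible zinc chelation and other calcium-independent effects of BAPTA. These would be serious alternative explanations if recruitment changed. To explain equivalence, they would have to offset a calcium requirement closely in both extent and timing, which is unlikely, and EGTA-AM provides a further comparison. TMRM confirms that the trigger still operates, while propidium iodide excludes gross membrane damage.

MitoTracker Deep Red may lose some signal after depolarisation, but it is generally retained well enough to locate mitochondria and is shared across conditions. Vehicle dishes would expose recruitment caused by labelling or illumination. Abundant YFP-Parkin and strong depolarisation could hide a subtle dependence at the endpoint, but half-times test for slowing, and the claim is confined to this system.

I would go ahead as planned. With those results, you could conclude that CCCP-induced YFP-Parkin recruitment in these cells does not need the measured bulk cytosolic Ca²⁺ rise, within the preset margin. I am fairly confident that the risk of this reading misleading you is low.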